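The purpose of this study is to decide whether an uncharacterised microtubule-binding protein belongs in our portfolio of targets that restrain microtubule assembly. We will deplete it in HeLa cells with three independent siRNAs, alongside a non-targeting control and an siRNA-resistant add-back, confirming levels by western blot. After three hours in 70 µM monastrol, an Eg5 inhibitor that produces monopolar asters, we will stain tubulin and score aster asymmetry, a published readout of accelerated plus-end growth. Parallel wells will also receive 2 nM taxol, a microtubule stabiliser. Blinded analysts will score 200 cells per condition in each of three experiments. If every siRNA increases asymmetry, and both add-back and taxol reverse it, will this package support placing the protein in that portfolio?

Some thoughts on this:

Three siRNAs and a resistant add-back would tie the phenotype firmly to your protein. Each siRNA can silence unintended transcripts, but all three are unlikely to share a target that the add-back also happens to compensate for. Blinding and independent repeats likewise make scoring bias a minor concern.

Monastrol arrests cells in mitosis as well as collapsing the spindle, so time spent arrested might affect aster shape. Three hours is a short exposure, however, and every condition receives it, so I would not expect that to mislead you.

The monopolar aster itself is harder to interpret. Its shape and position depend on microtubule length, nucleation, pole cohesion, chromosome attachment and pulling by cortical dynein. Faster plus-end growth can make it asymmetric, but so could a disturbance in those other processes, and an uncharacterised microtubule-binding protein might act in any of them. The add-back would correct the defect whichever one was responsible.

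That puts the burden of identifying the mechanism on taxol. Besides slowing growth, low doses suppress shortening and alter switching between the two states, and cells accumulate the drug well above its concentration in the medium. Cortical pulling and chromosome movement both depend on dynamic ends. Damping those ends could therefore restore symmetry even if depletion had never accelerated assembly. A protein that restrains growth and one that balances forces on the aster could both give every result you list.

I would not place it in the portfolio on this package alone. It would establish a specific role in aster organisation, but I am fairly confident there is a real risk of assigning the wrong mechanism. Add live tracking of EB3 comets, with the marker expressed at a low level, in control, depleted and add-back cells under the same monastrol treatment. If depletion raises plus-end growth speed and the add-back restores it, the protein has earned its place.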